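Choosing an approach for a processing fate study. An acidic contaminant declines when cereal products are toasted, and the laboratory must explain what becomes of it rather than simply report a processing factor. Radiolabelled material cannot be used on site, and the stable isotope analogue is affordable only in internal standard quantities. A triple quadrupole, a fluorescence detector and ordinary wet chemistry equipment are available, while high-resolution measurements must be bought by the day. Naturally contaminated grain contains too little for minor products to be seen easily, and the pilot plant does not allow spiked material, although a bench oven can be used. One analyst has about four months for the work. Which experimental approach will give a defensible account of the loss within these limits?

Identify products in highly spiked bench experiments, then confirm them in naturally contaminated pilot material.

1. In month one, heat the contaminant alone, with starch, sugar and amino acid models, and on cereal at about 10 mg/kg. Match plant temperature and moisture, including unheated and unspiked controls.
2. In month two, screen by fluorescence and quadrupole scans, then buy two high-resolution days for the best samples, including an amylase digest of the starch. Check decarboxylation, isomerisation, esters and amides. Allow for sugar conjugates that have also lost CO2, as citrinin's do, though your acid may differ.
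3. In month three, run triplicate time courses by MRM, digesting or hydrolysing washed residues for bound forms. Add labelled standard only at analysis.
4. In month four, seek those products in concentrated extracts of unspiked pilot samples.

Report a dry-weight molar balance, stating semi-quantitative estimates and the unexplained remainder. Products undetectable in pilot samples remain bench evidence only.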